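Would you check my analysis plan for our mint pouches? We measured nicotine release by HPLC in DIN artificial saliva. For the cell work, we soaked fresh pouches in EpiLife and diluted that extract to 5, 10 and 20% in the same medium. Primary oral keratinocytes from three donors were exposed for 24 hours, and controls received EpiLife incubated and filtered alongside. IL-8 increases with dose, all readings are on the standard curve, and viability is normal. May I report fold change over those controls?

These readings arise as cells secrete IL-8 in response to both the extracted material and the liquid carrying it. When that liquid is artificial saliva, it can raise monolayer IL-8 substantially despite normal viability, and needs its own titration. Your cells received extract made in their own medium, so your controls already match the vehicle.

Go ahead as planned. Divide each treated value by the same donor's control mean, summarize across donors, and give absolute concentrations too. You can attribute the increase to the pouch extract under these conditions.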